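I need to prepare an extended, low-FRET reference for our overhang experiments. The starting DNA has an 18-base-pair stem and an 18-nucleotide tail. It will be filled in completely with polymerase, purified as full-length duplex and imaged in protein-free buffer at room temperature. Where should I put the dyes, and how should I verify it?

Labelling the tip and the original junction would leave one distance vouching for the whole molecule. That is risky when a chain can curl toward a site away from the detector, as a POT1-bound tail does when it approaches the duplex interior.

Curling needs a flexible segment or something to force a bend. After fill-in I will have neither, just 36 continuous base pairs. That is about 12 nm of duplex, far below its persistence length of roughly 50 nm, so the tip cannot double back.

One pair will do. I will place the donor at the tip and the acceptor at the former junction, and check for a single, steady, low-FRET population.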